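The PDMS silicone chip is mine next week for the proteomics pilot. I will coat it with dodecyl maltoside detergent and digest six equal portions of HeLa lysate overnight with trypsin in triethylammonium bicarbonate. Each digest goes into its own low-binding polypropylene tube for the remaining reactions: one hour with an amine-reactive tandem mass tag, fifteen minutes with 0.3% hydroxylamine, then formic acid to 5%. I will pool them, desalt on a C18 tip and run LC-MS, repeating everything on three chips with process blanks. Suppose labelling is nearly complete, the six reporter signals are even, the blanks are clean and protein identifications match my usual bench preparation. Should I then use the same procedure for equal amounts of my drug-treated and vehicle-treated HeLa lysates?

PDMS is hydrophobic, and a small chamber has much more surface per volume than a bench tube, so we could lose protein and peptides to the walls. It also passes water vapour, which matters overnight. The dodecyl maltoside coating is there to limit adsorption, and serious loss or drying should show up as fewer identifications or uneven reporters. Bench-level identifications and even signals across three chips would argue strongly against both.

The chemistry could be more troublesome if the silicone absorbed the tag or its solvent, or shed material during quenching and acidification. But those steps all happen in polypropylene, and the chip sees only a mild aqueous digest. Triethylammonium bicarbonate and dodecyl maltoside have no primary amines to compete for the tag. Nearly complete labelling and clean blanks would confirm that nothing carried over is interfering appreciably.

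What changes with the real samples? PDMS absorbs many hydrophobic drugs, which would alter the dose if we were treating living cells on the chip. Our cells will already have been treated and lysed, so losing drug at this stage cannot undo their response. Any residual drug is also unlikely to consume much of a tag supplied in excess. With equal amounts of the same cell type, the protein load on the walls and on trypsin should be essentially what the pilot tested.

Six identical portions cannot reveal ratio compression from peptides isolated together in the mass spectrometer. That is an ordinary property of tandem mass tags, however, and would apply equally to the bench preparation. It generally shrinks real differences, and digesting on a chip gives us no reason to expect it to worsen.

Yes, if the pilot comes out as described, we can use the same procedure for the drug-treated and vehicle-treated lysates with good confidence. It will have tested the same materials, reactions and kind of sample that the comparison needs.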